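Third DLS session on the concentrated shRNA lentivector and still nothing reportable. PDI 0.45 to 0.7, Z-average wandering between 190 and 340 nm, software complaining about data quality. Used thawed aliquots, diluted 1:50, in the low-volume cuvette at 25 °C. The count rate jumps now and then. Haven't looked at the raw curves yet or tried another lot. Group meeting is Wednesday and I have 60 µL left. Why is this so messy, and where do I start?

The likeliest cause is aggregation. VSV-G vector can cluster at 400 to 500 nm once purification removes the serum proteins that disperse it, though formulations differ. Debris from concentration and thawing, dust or bubbles could explain the spikes, and signal may be weak at 1:50.

- Open the existing curves first. Slow tails suggest large particles, while noisy curves with low counts suggest overdilution.
- Run 0.22 µm filtered diluent alone. If it spikes, replace the cuvette and diluent.
- Spin 10 µL of stock at about 2,000 × g for five minutes, dilute the supernatant 1:20 and measure beside an unspun dilution. Avoid vortexing or filtering the vector.
- If a large peak persists, add 10% serum to that dilution, below pH 7.4. Serum scatters too, so run a serum blank.

A steady peak around 100 to 150 nm after spinning supports large aggregates or debris, while dispersal by serum suggests vector clusters, which may still transduce. Show the results on Wednesday, labeling each treatment. If it stays messy, save your remaining stock and try another lot or nanoparticle tracking.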